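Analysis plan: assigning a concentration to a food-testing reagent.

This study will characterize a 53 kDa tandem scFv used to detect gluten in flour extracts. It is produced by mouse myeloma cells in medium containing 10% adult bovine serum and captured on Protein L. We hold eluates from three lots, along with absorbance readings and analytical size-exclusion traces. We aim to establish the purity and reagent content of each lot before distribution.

Peak area alone will not establish purity, because bovine proteins can survive capture and 50 kDa kappa chains can coelute with monomer. Evidence comes from plasma, so we will first assay our eluates for bovine IgG by ELISA. Affected lots will pass over Protein G, which retains IgG, and we will keep the Fc-free reagent in the flow-through. We will report recovery and removal, calculated as 1 − (final IgG mass / initial IgG mass). After size exclusion, reduced and nonreduced silver-stained gels and albumin blots will determine which fractions are pooled and quantified.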